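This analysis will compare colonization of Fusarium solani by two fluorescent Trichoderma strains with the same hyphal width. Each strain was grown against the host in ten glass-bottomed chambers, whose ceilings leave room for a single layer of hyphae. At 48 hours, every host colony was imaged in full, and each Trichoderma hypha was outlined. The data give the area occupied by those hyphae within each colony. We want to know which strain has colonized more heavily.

We will use the image measurements as the primary outcome. Coverage becomes misleading when a colony has depth, as on an ordinary agar plate, where Trichoderma can travel beneath the host or thicken without spreading. That situation calls for harvesting the whole colony and counting antagonist DNA by absolute qPCR. These chambers hold only one layer of hyphae, so nothing lies underneath, and any denser growth appears as additional outlined area. A DNA assay is therefore unnecessary.

For each chamber, we will calculate percentage coverage as 100 × Trichoderma hyphal area inside the host outline/total area inside that outline. We will also report the hyphal area itself, in case host colonies differ in size. The same outlining rules will apply to both strains, and they will be checked with strain identities concealed.

Chambers will serve as replicates. After inspecting the distributions, we will compare strains with Welch's t-test and give the mean difference with its 95% confidence interval. Our conclusions will concern colonization in these chambers at 48 hours.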